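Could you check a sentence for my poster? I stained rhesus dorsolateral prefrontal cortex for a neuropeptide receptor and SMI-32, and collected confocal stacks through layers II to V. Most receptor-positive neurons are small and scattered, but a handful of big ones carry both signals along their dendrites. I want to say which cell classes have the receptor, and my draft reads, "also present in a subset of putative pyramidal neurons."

SMI-32 overlap is usually read as pyramidal expression, but this antibody also labels some large multipolar cells that are probably interneurons. Their frequency is unmeasured, and they could be your entire handful, so even "putative" overreaches. Trace each double-labeled dendrite to its soma, looking for a pyramidal body with a dominant apical dendrite aimed at the pia. Then stain neighboring sections for the receptor and neurogranin. Write "pyramidal" only if both checks support it. Radiating dendrites without neurogranin overlap suggest interneurons. Meanwhile, print "large SMI-32-positive neurons of undetermined type."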